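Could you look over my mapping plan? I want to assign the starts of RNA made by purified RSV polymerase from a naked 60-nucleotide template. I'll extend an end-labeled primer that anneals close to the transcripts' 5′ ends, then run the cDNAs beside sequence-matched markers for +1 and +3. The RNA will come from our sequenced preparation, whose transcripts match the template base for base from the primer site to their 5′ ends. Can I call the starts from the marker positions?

Yes, you can. The trouble with length arises when this polymerase runs without UTP and some downstream RNA turns up at the upstream product's size. Primer extension doesn't depend on those stopping points. Slippage between the primer site and the 5′ end could still mislead it, but your sequence information excludes added or missing residues in that stretch.

Each full-length cDNA therefore reports its start directly. Anneal and extend as usual, resolve the products beside your matched markers on a denaturing gel, and assign +1 and +3 by comigration.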